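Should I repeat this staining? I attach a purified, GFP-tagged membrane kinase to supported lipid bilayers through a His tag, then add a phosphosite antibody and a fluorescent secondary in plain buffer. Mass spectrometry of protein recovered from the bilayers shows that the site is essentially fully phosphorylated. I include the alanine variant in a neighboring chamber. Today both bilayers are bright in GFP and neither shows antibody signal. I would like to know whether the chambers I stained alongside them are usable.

Yes, repeat it, and do not interpret the other chambers from this run.

In cells, a bright membrane can legitimately go unstained when phosphorylation is transient and belongs to protein that has moved elsewhere. People then trap that pool, or use a recognized aspartate variant as a permanent epitope. Your measurement rules that explanation out. The very protein on your bilayer carries the phosphate, and there is no cell interior for a modified pool to occupy. Wild type is your positive control, alanine is your negative, and the positive failed.

Spot both proteins on nitrocellulose and probe them with the same antibody aliquots. If wild type is blank there too, check the primary, the secondary's species match and the dilutions. If the spot works, check the microscope channel and whether attachment to the bilayer hides the epitope.

Then stain fresh chambers at similar GFP densities and image them with identical settings. Accept the run when wild-type staining follows GFP and clearly exceeds alanine background, using a margin established over independent preparations.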